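At a glance, I'd have called those drug droplets amorphous. Material separating from a supersaturated solution can be round and show a Raman band exactly where the melted drug does. But an unfamiliar crystal form can have both features, and it takes a test of crystalline order, such as diffraction, to tell.

My other reading concerns LC3B, a protein that runs faster on gels once attached to lipid. A soluble reaction intermediate can run equally fast, exaggerating attachment until the membranes are spun out and measured separately. Both errors come from treating agreement in one property as proof of identity. Now for my own protocol.

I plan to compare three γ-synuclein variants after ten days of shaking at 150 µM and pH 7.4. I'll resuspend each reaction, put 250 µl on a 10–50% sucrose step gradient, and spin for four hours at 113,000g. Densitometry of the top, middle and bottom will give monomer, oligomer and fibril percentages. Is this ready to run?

My bottom fraction is defined by just one property, as the Raman band and the fast gel band are, so it will absorb any other species that behaves alike. Fibrils are what I expect there, and dense oligomers would be the unnoticed crystal or intermediate. A variant rich in them would look like a strong fibril former and a poor oligomer former. I can't apply a common correction, since close relatives can differ.

The protocol needs another step. Dense synuclein oligomers can reach 50% sucrose alongside fibrils, but stay up during a 30-minute, 100,000g spin in reaction buffer. I'll resuspend without sonicating, do that spin, and obtain fibril content by comparing supernatant with unspun protein. For LC3B, a gel of the two fractions finishes the job, but my supernatant still holds two classes to separate. It will go immediately onto the gradient, where I'll score everything beyond the fresh monomer control's zone as oligomer, bottom included.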